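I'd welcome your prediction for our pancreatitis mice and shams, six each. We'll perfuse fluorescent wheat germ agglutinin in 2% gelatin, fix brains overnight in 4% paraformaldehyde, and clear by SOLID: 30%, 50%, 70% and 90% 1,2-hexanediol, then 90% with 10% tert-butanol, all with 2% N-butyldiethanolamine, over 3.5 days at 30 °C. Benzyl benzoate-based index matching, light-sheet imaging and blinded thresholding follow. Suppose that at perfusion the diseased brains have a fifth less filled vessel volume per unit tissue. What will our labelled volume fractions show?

The solvents are the first thing to consider, since hexanediol and tert-butanol remove water and lipid and can change tissue size. SOLID is designed to limit net distortion, and uniform shrinkage cancels in a volume fraction. Erasing the deficit would require diseased tissue to shrink about 20% more in volume than sham tissue, relative to its vessels. Pancreatitis may cause some brain oedema, but losing a few percent of extra water falls well short of that.

The label could also be lost or misplaced. Paraformaldehyde crosslinks both lectin and gelatin, so the warm, mildly alkaline solvents should not wash them out, and any fading in the benzyl benzoate medium should affect both groups. A leaky blood–brain barrier could let some lectin escape, but brief perfusion, binding to the wall and setting of the gelatin should keep it near the vessels.

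Finally, optical blur and thresholding make capillaries look wider. This inflates absolute fractions in both groups, largely preserving their ratio if fewer vessels are filled, though somewhat understating a deficit caused purely by narrowing.

The pancreatitis brains should therefore show a labelled volume fraction roughly a fifth lower, about 0.8 times the sham value. That ratio will be more trustworthy than either absolute figure.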